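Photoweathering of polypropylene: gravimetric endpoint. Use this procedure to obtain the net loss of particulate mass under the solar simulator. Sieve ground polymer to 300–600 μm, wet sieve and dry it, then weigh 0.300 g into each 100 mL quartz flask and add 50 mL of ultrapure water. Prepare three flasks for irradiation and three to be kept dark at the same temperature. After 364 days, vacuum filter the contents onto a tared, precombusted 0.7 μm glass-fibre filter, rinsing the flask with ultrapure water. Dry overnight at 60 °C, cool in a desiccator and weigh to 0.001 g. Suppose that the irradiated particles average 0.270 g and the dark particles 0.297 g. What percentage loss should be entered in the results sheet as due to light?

Filtering, drying and weighing is the standard approach for suspended solids such as sediment. It relies on the solid being insoluble, large enough to be retained, transferable from its vessel, and stable and nonvolatile on drying. Polypropylene largely meets these conditions. Particles of 300–600 μm are hundreds of times larger than the filter rating, take up almost no water and are far below their melting point at 60 °C.

Transfer is the main difference from sediment, since polypropylene floats and can cling to flask walls. However, the dark flasks undergo the same handling and lose only 3 mg, against 30 mg after irradiation. A 450 μm particle weighs roughly 0.04 mg, so explaining the 27 mg difference would require some 600 extra particles to be left behind in each irradiated flask, which would be plainly visible. Oxidation also makes the surface more wettable, which should if anything help rinsing. The difference is 27 times the balance's readability, so weighing error is minor.

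Weathered polypropylene also differs from an inert solid in that it takes up oxygen and sheds very fine fragments and soluble products. These effects would matter if the result were described as carbon loss or mineralisation. The stated endpoint, however, is net loss of particulate mass, which properly includes both the oxygen gained and the material no longer retained by the filter.

The irradiated loss is (0.300 − 0.270)/0.300, or 10.0%, and the dark loss is (0.300 − 0.297)/0.300, or 1.0%. The entry should therefore be 9.0% of initial mass lost due to light over 364 days, described as the dark-corrected net loss of particulate mass retained on a 0.7 μm filter.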